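Any test run at one setting favours the candidates that work best there. A tablet made with an acid-resistant polymer may beat crystalline drug in standard simulated intestinal fluid, but not in the more acidic conditions of a fed monkey's gut, where the trapped drug probably crystallises. The apparent difference between products depends on the test.

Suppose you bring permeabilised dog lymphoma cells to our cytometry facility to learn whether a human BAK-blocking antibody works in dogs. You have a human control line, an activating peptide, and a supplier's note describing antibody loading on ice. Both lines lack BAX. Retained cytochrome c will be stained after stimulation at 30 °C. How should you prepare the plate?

Following the note would compare two species at a setting known to suit only one, which could exaggerate their difference. Cold loading stands in for the standard fluid, and human BAK for the favoured tablet. If dog BAK binds slowly, as mouse BAK does with one such antibody, release could outrun binding and you would reject a usable reagent. Whereas tablets must cope with the gut's whole range, you can choose your binding conditions.

We recommend pre-incubating at assay temperature before deciding. Start with 0.1 mg/mL antibody for 30 minutes at 30 °C, keep a duplicate plate on ice, and then add peptide. Include warmed, peptide-free wells with and without antibody. Treat a negative from ice alone as inconclusive.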